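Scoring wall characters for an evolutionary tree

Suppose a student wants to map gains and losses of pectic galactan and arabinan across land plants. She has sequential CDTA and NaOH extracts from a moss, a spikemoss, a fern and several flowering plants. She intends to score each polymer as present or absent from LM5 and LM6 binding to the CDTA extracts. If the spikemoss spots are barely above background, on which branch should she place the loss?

A tree drawn from these scores could mistake a difference in extractability for an evolutionary loss. In Selaginella moellendorffii, and on thinner evidence a second spikemoss, galactan, arabinan and homogalacturonan signals can come mainly from NaOH. Galactan and arabinan also peak there in the grass Brachypodium. Any untested species on the tree is at risk of the same scoring error.

The character table must therefore rest on both extracts. Probe each with LM5 and LM6 for every species, and compare unsaturated signals per equal mass of starting wall. Confirm unexpected binding by pretreating arrays with increasing doses of galactanase or arabinanase, as appropriate, alongside buffer controls. Verified binding in either extract counts as presence.

Negative results need more care, because spikemoss walls can keep most of their pectic sugars through both extractions. Even two blank spots leave the residue unexamined. The student should enter such cases as "not detected in extracts" and assign no loss to any branch on the strength of the CDTA readings.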